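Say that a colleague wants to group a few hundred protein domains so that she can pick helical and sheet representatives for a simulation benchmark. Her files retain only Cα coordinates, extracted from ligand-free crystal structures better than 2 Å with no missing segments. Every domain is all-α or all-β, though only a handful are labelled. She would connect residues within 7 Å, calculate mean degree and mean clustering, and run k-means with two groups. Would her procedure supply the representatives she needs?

The 7 Å linking distance is what stands out. Between 7.0 and 8.5 Å, all-α and all-β proteins overlap on her two features. K-means will still return two groups, but she could not trust them to represent helices and sheets. Changing the grouping algorithm would leave the cause, the cutoff, in place.

She should rebuild with links under 5.5 Å, including those between consecutive residues. That value needs to be kept closely, since separation emerges only below about 6 Å and breaks down by 5.0 Å. Networks of chemically interacting residues are more forgiving, but require atoms that her files lack.

For each domain she then calculates k = 2E/N from its E links and N residues. She obtains C by averaging 2t/[d(d−1)] over residues, where d counts a residue's neighbours and t the links between them.

A handful of labels is too few to fit a classifier and score a cutoff sweep. She should instead split the domains along C = 0.6191 − 0.0593k, use her known examples to identify which side is which, and draw the benchmark representatives from the two sides.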